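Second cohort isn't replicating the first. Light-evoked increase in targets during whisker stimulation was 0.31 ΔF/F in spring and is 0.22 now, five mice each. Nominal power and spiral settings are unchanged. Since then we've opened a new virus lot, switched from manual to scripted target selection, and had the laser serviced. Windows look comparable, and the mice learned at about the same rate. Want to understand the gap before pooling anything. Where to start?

My first bet is target selection, because picking by eye favours bright, responsive cells. In L2/3 barrel cortex, whisker-driven cells keep roughly their full light response during deflection, while inhibition can cost the others about your gap. I'd check in this order:

1. Compare light-only responses, which should match if inhibition explains it, and split targets by whisker responsiveness. Run the script on the spring fields, and hand-pick among current targets blind to their light responses. If comparable cells respond equally, apply one criterion to both cohorts.

2. Measure power under the objective, burn spots in a fluorescent slide to check alignment, and check pulse width. Servicing can lengthen pulses at unchanged power, so retune the compressor for maximum fluorescence.

3. If both pass, compare expression at matched times after injection, and retitrate the new lot if it differs.

Plot the ten mouse means first, since with five per group this gap could be sampling noise. If you pool, include cohort as a factor.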